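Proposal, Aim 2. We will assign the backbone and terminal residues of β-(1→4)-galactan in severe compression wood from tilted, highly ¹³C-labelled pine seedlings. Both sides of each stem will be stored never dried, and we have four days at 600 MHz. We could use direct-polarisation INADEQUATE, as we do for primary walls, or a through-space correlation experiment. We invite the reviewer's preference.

Review. The first option carries an assumption about molecular motion from one material into another. How freely a chain moves depends on its surroundings. When it is held in many slightly different conformations, its lines broaden, and an experiment that favours mobile components loses much of it.

Compression wood is such a setting. Even never dried, it can hold under half the water of normal wood, and its galactan is relatively immobile and disordered, with lines that overlap cellulose. Four days of INADEQUATE would buy fragments of an assignment, even with cross polarisation (CP).

Please take the second option, specifically CP proton-driven spin diffusion with 30 ms mixing, which keeps cross peaks mostly within a residue. Record the opposite wood identically as a galactan-poor reference. From both spectra, extract slices at the galactose C4 shifts, 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Subtract opposite from compression, initially scaling to match cellulose C4 at 89 ppm. The proposal should commit to reporting only peaks whose positions hold when that scaling is varied.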